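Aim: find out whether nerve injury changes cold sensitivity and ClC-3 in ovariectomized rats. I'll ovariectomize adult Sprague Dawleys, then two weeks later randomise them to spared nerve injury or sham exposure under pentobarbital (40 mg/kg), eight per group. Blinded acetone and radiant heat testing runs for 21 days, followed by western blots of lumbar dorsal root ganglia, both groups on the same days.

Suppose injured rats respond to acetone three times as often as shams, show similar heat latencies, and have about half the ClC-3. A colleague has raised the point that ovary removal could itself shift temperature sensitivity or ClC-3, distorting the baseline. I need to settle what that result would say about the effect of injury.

Let's start with the rats. All lose their ovaries, recover for two weeks and are only then randomised. Hormone loss may well shift sensitivity or ClC-3, but we carry that shift into both arms, along with anaesthesia and surgical exposure. Testing on the same days also matches any continuing drift. To create threefold and twofold differences, ovariectomy would have to affect the groups very unequally, and we have no reason to expect that. It could modify the response to injury, but that would still be an injury effect in these animals.

Next we follow the protein from ganglion to lysate to band. We mix injured neurons with spared neurons and glia, which would tend to dilute a local loss. Extraction may leave some membrane protein behind, but matched handling should affect both groups alike. Our number is therefore ClC-3 abundance across the ganglion.

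We can conclude that, in ovariectomized rats, nerve injury increases cold responsiveness and roughly halves lumbar ganglion ClC-3, without a detectable change in heat latency. The shams are the right baseline. We would need intact animals only to ask whether ovarian status changes that effect, and a ClC-3 manipulation to ask whether its loss causes the hypersensitivity.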